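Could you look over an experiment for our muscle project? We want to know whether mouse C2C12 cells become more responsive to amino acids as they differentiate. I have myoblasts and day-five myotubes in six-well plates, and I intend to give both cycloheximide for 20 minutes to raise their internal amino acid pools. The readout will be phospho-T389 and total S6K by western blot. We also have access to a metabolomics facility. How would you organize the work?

The most useful change is to supply the amino acids yourself. Cycloheximide prevents cells from replacing NPRL2, part of the GATOR1 complex that holds mTORC1 back. Tagged, overexpressed human NPRL2 has a half-life near 15 minutes, a rate that would remove about 60% during your treatment. A difference between myoblasts and myotubes could therefore reflect how quickly each loses this inhibitor.

Run both stages as follows.

1. Incubate for 50 minutes in medium lacking amino acids. Any serum should be dialyzed.
2. Restore amino acids, glutamine included, to their usual medium concentrations with a warm, pH-neutral mixture. Give matched starved wells a mock addition, and do not change serum or glucose.
3. Harvest after 10 minutes. Divide phospho-T389 by total S6K, and compare fed with starved wells at each stage.

Should you also need a translation block, check each stage separately.

1. Confirm that your NPRL2 antibody loses its band in depleted cells, or tag the endogenous gene. The native protein is hard to detect, and the stable NPRL3 cannot stand in for it.
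2. Harvest drug and vehicle wells at 0, 5, 10, 15 and 30 minutes. Blot for NPRL2 and S6K phosphorylation, and have the facility measure intracellular amino acids.
3. Normalize NPRL2 to loading and fit its natural logarithm against time. Divide −0.693 by the slope to get the half-life.
4. Seek an interval when amino acids and phosphorylation have risen but NPRL2 has not fallen. If there is none, describe only a response to translation inhibition. If there is one, loss of REDD1, another unstable inhibitor, could still contribute.

Rapamycin cannot settle the question, since it suppresses the signal under either explanation. Your own time course matters because the turnover evidence is limited to one human cell line. Native mouse NPRL2 may be steadier, and its loss has not been shown to cause the activation.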